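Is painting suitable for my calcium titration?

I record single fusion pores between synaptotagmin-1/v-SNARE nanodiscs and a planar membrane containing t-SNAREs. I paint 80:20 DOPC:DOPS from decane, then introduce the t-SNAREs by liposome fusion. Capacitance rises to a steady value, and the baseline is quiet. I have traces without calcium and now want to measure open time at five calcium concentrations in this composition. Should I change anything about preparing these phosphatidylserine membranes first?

Recordings like yours begin when a film of lipid in decane thins into a bilayer, so the membrane depends on what the solvent can dissolve. Trouble comes when a required lipid, such as saturated DPPS, stays undissolved. Membranes may then fail or contain less of it than intended. That situation calls for drying an aqueous mixture of lipid and t-SNARE liposomes onto the aperture, rehydrating it, clearing the hole and applying decane last.

Your phosphatidylserine is DOPS. Both it and DOPC are unsaturated and dissolve well in decane, so carry on painting. A drying step would solve nothing here.

For each membrane, watch the capacitance level off, incorporate the t-SNAREs as usual and wash out the spare liposomes. Make sure the current is still quiet before the nanodiscs go in. Hold the lipid ratio, voltage and protein amounts constant across the titration, and calculate free calcium with any chelator taken into account. If several pores open together, reduce the t-SNARE. Collect several independent membranes at each concentration and compare their mean open times.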